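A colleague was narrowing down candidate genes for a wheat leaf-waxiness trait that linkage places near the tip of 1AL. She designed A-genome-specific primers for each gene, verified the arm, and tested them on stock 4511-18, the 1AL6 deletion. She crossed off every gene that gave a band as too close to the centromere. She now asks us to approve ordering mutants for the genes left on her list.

Restore the crossed-off genes and test them on 1AL3 and 1AL1 before ordering mutants. Despite its nominal 0.56 breakpoint, 1AL6 retains some sequences from beyond 0.61, and PCR detects them wherever they sit. She may therefore have eliminated the causal gene. Keep every candidate absent from both 1AL3 (0.61) and 1AL1 (0.17), after confirming that anything missing from 1AL3 is also missing from 1AL1. Until then, a band in 1AL6 leaves the bin unresolved. The evidence is limited, but running several known distal markers on all three lines will test her stock.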